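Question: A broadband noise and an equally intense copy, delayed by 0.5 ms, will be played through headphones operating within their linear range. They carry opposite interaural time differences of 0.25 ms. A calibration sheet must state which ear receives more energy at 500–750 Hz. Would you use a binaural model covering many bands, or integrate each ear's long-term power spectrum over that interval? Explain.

Model answer: Distortion is no concern, because the headphones remain linear.

Reducing an interfering pair to one averaged band discards information that can govern perception. For this stimulus, level differences alternate across frequency and listeners mostly report the lead, probably by favoring timing cues on rising envelopes. The chosen band would predict the wrong perceived side.

However, that error arises only when energy is used to infer location. The sheet asks for the energy itself, which no weighting by a listener can change. I would therefore integrate the two long-term power spectra from 500 to 750 Hz and express their ratio in decibels. The sheet should show the lag-side ear receiving more, by upwards of 8 dB.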